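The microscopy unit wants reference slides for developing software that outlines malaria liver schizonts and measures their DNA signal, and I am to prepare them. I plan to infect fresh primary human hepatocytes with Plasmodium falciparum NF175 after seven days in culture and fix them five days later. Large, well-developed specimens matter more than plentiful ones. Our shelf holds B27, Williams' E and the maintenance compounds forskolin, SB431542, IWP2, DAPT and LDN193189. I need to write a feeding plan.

The usual move would be to add all five compounds to keep the hepatocytes differentiated, but in cultures this age that cocktail supports falciparum schizont size and number poorly. It does so although IWP2, SB431542 and DAPT each help separately.

Do I need to know why? Perhaps it matters that the cocktail pushes some host gene expression away from the fresh state. Direct parasite inhibition or nonspecific host stress could also be responsible. I can't choose among those explanations, and none would alter my plan.

If I wanted more specimens, I'd pick either SB431542 or DAPT. I want bigger, more mature ones, and IWP2 increases size, DNA content and the maturation marker MSP1.

So I'll feed serum-free Williams' E with B27 and 0.5 µM IWP2 daily, beginning the day after plating. Treatment stops for the three-hour inoculation in medium with 10% heat-inactivated human serum. I must switch back afterward, since leaving infected cells in conventional serum medium erases the benefit. These slides get B27 medium plus IWP2 through to fixation.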